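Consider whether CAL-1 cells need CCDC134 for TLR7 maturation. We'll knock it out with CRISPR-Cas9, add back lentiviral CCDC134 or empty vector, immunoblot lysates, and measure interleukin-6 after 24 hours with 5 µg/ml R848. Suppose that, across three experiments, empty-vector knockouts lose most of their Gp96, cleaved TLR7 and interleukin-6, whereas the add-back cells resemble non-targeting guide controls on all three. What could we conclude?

Several steps here do more than their intended job. Cas9 can cut elsewhere, while lentiviral particles, transduction aids and any selection antibiotic can stress a plasmacytoid dendritic cell line or alter its interferon state. However, empty-vector and add-back cells share the editing history and the transduction procedure. These side effects would have to remove three readouts in one population and spare all three in the other, which is implausible when the meaningful difference is the CCDC134 insert.

The vector may also produce more CCDC134 than normal, and an excess of an endoplasmic reticulum protein could conceivably assist folding in an unnatural way. To overturn the conclusion, though, the knockout defect would have to be unrelated to CCDC134, and the excess would have to correct it coincidentally, returning all three measures to about control levels. The loss itself occurs on removing the endogenous protein, so the evidence for a requirement does not rest on overexpression. High expression would only leave open how much protein is sufficient.

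R848 can also stimulate TLR8, and 24 hours of exposure lets survival and cell number influence interleukin-6. CAL-1 responses to R848 are mainly attributable to TLR7, however, and its solvent and the culture conditions are shared across groups. More importantly, cleaved TLR7 is measured separately, in lysates prepared alike, so a cytokine artefact could not explain its loss. The accompanying fall in Gp96 fits, because TLR7 needs this chaperone to fold and reach the endolysosomes where it is cleaved.

The results would support the conclusion that CAL-1 cells need CCDC134 to maintain normal Gp96 levels, mature TLR7 and a full interleukin-6 response to R848, with the rescue assigning the defect to CCDC134 loss. Impaired Gp96-dependent folding and trafficking is the likeliest explanation, although these data alone would not establish that causal order, direct binding or an effect exclusive to TLR7.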